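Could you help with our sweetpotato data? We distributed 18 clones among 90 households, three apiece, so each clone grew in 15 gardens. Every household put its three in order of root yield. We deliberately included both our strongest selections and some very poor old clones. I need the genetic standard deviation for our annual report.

Most people would estimate clone scores, then fit a mixed model weighted by inverse variance. Here that probably understates the spread, because near-constant winners and losers get huge variances and almost no weight.

Plot each score's variance against the score. If the tails explode, keep those clones and add gardens, or report only the order. Aim for about 30 gardens per clone, or possibly over 100 if the genetic standard deviation exceeds twice the residual one. These targets are simulation-based, so test your own design on simulated ranks, including spreads above your estimate.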